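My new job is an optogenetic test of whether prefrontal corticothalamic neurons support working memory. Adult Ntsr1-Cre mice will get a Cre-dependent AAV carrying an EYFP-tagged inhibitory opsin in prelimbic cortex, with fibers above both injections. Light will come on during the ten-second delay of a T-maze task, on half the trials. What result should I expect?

Any prediction depends on which cells get the opsin, and I'm taking that on trust from motor and sensory cortex. A driver's activity can shift between cell types across regions, and whatever it controls shifts too. My light will inhibit any expressing neuron within reach. I could therefore credit a deficit to the thalamic pathway when I had silenced another, or dismiss that pathway after leaving it untouched.

Prefrontal tracing with this driver hasn't given labs a consistent answer. With GN220, labeling can skip layer 6 and fall on a few layer 5a neurons that project densely to accumbens, which might affect motivation in my maze. With a line listed as GN209, it falls mostly on layer 6 corticothalamic neurons. I can't predict from the founder alone, since that explanation is untested.

Before training anything, I'll confirm our line and inject a small anatomy cohort. I'll immunostain EYFP, place the cells against calbindin, Ctip2 and FoxP2 bands, and image accumbens alongside mediodorsal thalamus. If I get layer 5a, I'll pilot FoxP2-Cre instead, allowing for its additional axons to the ventral tegmental area.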